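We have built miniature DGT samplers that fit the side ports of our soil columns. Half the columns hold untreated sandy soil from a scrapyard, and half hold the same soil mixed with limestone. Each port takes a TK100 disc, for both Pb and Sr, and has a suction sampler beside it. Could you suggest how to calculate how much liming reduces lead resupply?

A quick comparison could credit the limestone with reducing native resupply when it is partly neutralizing acid from your samplers. TK100 sheds protons and apparently liberates sorbed Pb, giving readings some three to ten times higher than Chelex. The excess will probably be greater in untreated sand, yet carbonate does not guarantee protection, so you cannot assume it cancels.

Fit Chelex discs in both treatments, divide each DGT lead concentration by its neighbouring solution concentration, and compare those ratios. Collect Sr with TK100 at separate ports.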